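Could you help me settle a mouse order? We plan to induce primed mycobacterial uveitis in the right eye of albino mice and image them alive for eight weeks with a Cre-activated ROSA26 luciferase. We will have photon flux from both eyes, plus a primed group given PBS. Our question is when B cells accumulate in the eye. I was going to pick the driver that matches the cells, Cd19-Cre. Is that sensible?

Yes. Matching driver to cell goes wrong in this model when the target is the acute neutrophil influx. There, S100A8-Cre gives no dependable difference between the eyes of a living mouse, and the broader myeloid driver LysM-Cre is the one to use. You are following B cells, however, and Cd19-Cre works for them in this disease.

Take baseline images, leave the left eye uninjected, and follow the difference between eyes over your eight weeks, judging it against the PBS group. Treat the light as a relative measure. Go ahead and order Cd19-Cre.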